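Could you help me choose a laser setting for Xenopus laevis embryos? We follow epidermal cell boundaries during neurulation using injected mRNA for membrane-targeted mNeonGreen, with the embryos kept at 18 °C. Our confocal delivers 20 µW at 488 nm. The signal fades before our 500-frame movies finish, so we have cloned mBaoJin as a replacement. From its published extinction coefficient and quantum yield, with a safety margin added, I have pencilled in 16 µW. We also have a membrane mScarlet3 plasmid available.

Measure the relative brightness in your frog embryos before adopting 16 µW. Purified-protein values describe molecules that already fluoresce, whereas your signal also depends on how much protein folds, matures and persists at 18 °C.

In day-old zebrafish with membrane-targeted, codon-optimised mRNA, mBaoJin is dimmer than mNeonGreen at 488 nm, StayGold-E138D is about half as bright, and mStayGold merely draws level. What they gain is resistance to bleaching. Even a prediction with a safety margin can supply only half the necessary power. The cause is unsettled and the evidence comes from one microscope, so the order in Xenopus could differ. Find your own value as follows.

1. Give mBaoJin and mNeonGreen the same membrane tag and codon optimisation. Include mStayGold if you can obtain it.
2. Mix each mRNA with equally tagged mScarlet3 mRNA and inject at the one-cell stage. Zebrafish take about 40 pg of each, but use your established frog dose, held constant across constructs. The red signal corrects for uneven delivery.
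3. Raise the embryos at 18 °C to the stage you film. Image about 20 per construct, three fields each, with identical settings.
4. Subtract the laser-off background from each channel, divide mean green by mean red, and average the fields within each embryo.
5. Compare constructs with Kruskal–Wallis and Dunn's tests. Calculate B as the candidate's mean ratio divided by that of mNeonGreen, taking B = 1 if they are indistinguishable.
6. Below saturation, use 20 µW divided by B. If B were 0.8, for example, you would need 25 µW. Confirm that your usual raw signal and boundary contrast return.
7. Record several hundred frames in triplicate at several powers, normalise to starting intensity, and compare fading at matched initial signal. Comparing at equal power flatters a dim protein.

Log the power after the objective and the scanned area, since quartering that area quadruples average irradiance.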